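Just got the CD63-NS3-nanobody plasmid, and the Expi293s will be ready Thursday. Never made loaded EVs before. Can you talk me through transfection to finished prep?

Plan on transfecting Thursday, harvesting Saturday or Sunday and finishing Monday or Tuesday. First check the map. In the usual design, NS3 cuts the nanobody free of CD63, and I'd make your main prep without NS3 inhibitor. Cleavage appears slow enough for some fusion to reach vesicles before releasing its cargo, whereas cargo loaded under inhibitor tends to stay tethered even after washing and warming. This may vary with cargo and NS3 variant, so check it on your first blot.

On Thursday, set up 30 mL at 3 million cells per mL, over 95% viable, in a 125 mL vented flask. Dilute 30 µg of endotoxin-free DNA and 96 µL of ExpiFectamine 293 separately in about 1.5 mL of Opti-MEM each, combine for 10 to 20 minutes, and add to the cells. If the nanobody captures a separate cargo, include that plasmid. For cytosolic delivery, make about a tenth of the DNA VSV-G, with biosafety approval. Run a mock flask alongside, and one with 3 µM asunaprevir to mark the uncleaved fusion.

Shake at 125 rpm on a 19 mm orbit, at 37°C and 8% CO2. Add the kit enhancers at 18 to 22 hours. Harvest at 48 to 72 hours, ideally above 85% viability, since dying cells shed debris. Save some cells for blotting.

Spin at 300 g for 5 minutes and 2,000 g for 20 minutes, then filter at 0.45 µm. The supernatant can wait overnight at 4°C. Pellet at 100,000 g for 90 minutes at 4°C, wash in PBS, repeat, and resuspend in 100 to 200 µL. Mark the tube, as the pellet may be invisible. Without an ultracentrifuge, use a 100 kDa concentrator followed by size exclusion, which is also gentler.

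Skip any warm release step, as cleavage seems to stop by isolation. Blot cells and equal numbers of vesicles for the nanobody's tag, looking for a small free band with some fusion roughly 60 kDa above it. Free nanobody inside vesicles should resist proteinase K unless you add detergent. If it's scarce, change the production conditions or try a DnaB mini-intein linker. Count particles by NTA, check syntenin and calnexin, and freeze single-use aliquots at minus 80°C in PBS with 25 mM trehalose and 0.2% albumin.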